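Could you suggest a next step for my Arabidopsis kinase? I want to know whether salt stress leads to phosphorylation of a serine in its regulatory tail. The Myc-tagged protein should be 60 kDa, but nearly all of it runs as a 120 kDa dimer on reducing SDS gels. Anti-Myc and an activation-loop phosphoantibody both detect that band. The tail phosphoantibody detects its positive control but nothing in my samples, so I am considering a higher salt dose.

Take the dimer apart before changing the dose. An SDS-resistant assembly can display one phosphosite and conceal another, so your activation-loop signal does not validate the blank. Give equal aliquots increasingly long incubations in reducing 2× SDS loading buffer. No universal condition is established, but 5 to 60 minutes at 95°C is a starting range. Use anti-Myc to find the earliest point at which almost everything has moved to 60 kDa, lowering the temperature if protein is lost. Probe that sample and your usual preparation for the tail phosphosite. Signal that emerges with the monomer supports masking.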